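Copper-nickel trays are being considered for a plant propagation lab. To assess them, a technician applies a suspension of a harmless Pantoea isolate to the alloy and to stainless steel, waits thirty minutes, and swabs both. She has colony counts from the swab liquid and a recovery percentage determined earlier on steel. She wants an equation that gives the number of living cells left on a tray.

Calibrate swabs against contact plates on the alloy itself. A swab count equals cells present × fraction collected × fraction surviving handling. That last factor is near one on steel. On copper it apparently collapses, because injured cells that would recover on gel die during elution, leaving contact counts potentially 100–1,000 times higher.

Using separate, equal, identically treated areas, calculate G = mean log10(contact) − mean log10(swab) for each metal. G(alloy) − G(steel) estimates the extra loss, and swab count × 10^G(alloy) estimates contact-recoverable cells. Blank swabs make G a lower bound. Evidence across alloys is sparse, so measure each product.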